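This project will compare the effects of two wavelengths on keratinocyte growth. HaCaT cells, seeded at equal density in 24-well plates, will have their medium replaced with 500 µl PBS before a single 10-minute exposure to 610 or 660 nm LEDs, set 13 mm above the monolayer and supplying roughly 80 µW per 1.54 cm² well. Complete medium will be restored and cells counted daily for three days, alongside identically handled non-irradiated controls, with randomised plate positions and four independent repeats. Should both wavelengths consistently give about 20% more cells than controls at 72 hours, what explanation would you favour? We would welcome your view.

The irradiance is about 52 µW/cm², giving 31 mJ/cm², or 48 mJ per well. The PBS is roughly 3 mm deep and practically transparent at both wavelengths, so nearly all of this reaches the cells.

Heating is the first competing explanation. Even complete absorption would warm 500 µl by only about 0.02 °C. Waste heat from the diodes could add more, but a 20% gain is about a quarter of a doubling, or roughly six hours of growth. Ten minutes of slight warming is very unlikely to supply that. The spell in PBS may briefly stress the cells, but the controls share it, so it could shape their responsiveness without creating the difference.

The other concern is whether so little light can act. The dose is roughly 10^17 photons per cm². A chromophore with a cross-section of 10^-17 to 10^-16 cm² would absorb about one to ten photons, enough in principle to trigger signalling, though far too little energy to fuel growth. Room lighting can deliver comparable irradiance, but shared exposure would tend to reduce the contrast, so handling is best done in dim light.

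The favoured explanation is a modest, non-thermal response to red light, or photobiomodulation, at both wavelengths. Mitochondrial or redox signalling is plausible, although counts cannot identify the absorber or separate faster division from better survival. Equal gains at one dose also do not establish equal sensitivity, since both responses could be on a plateau. A dose series would settle that.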